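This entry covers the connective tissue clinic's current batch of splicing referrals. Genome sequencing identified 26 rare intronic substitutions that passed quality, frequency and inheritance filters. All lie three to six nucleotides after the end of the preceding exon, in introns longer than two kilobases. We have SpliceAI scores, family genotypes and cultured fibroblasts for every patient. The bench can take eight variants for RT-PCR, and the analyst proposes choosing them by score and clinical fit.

Positions +3 to +6 belong to the splice donor, and in introns this long they are far from the acceptor end. That location makes the proposed ranking appropriate. SpliceAI ranking can lose variants that disrupt branchpoints, which usually sit 15–40 nucleotides before an acceptor and may score zero when damaged. Variants in that region need separate selection by branchpoint maps, with a check for new acceptor dinucleotides downstream of the branchpoint. Nothing in this batch lies there, so proceed as usual.

1. Confirm that the annotated transcript is clinically relevant and expressed in fibroblasts. An assay is uninformative if the cells do not make the transcript.

2. Rank by the maximum SpliceAI delta score, and read the donor loss and donor gain values separately. General predictors are well suited to donor changes, and a predicted gain shows where splicing might move.

3. Choose eight variants by combining that rank with segregation and phenotype fit. A strong prediction matters little in a gene that cannot explain the patient's condition.

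4. Place primers in exons on either side of the affected exon, so that skipping and nearby cryptic donor use change the product size. Add an exon-to-intron reaction, because a retained intron of this length may amplify poorly.

5. Grow patient and control cells with and without an inhibitor of nonsense-mediated decay, since abnormal transcripts may otherwise be degraded. Include a reaction without reverse transcriptase to distinguish retention from genomic DNA contamination.

6. Sequence the products and work out their effect on the reading frame. Band size alone does not identify a junction.

7. Interpret the RNA findings together with the clinical and family evidence, because abnormal splicing does not by itself prove pathogenicity. Record the remaining 18 variants as untested, so that nobody mistakes them for negative results.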